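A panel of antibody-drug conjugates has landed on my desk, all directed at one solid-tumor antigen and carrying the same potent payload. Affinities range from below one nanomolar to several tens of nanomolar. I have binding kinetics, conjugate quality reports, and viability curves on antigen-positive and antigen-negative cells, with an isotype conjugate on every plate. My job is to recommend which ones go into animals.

Most people would begin by crossing out anything that kills no better than isotype. Before doing that, I should put the isotype IC50 in for C in C/(C + Kd). If Kd is twenty times C, only about 5% of the target is occupied when cells are already dying nonspecifically. I would be rejecting that antibody on an uninformative result, and it might be the one that penetrates tumors best and circulates longest.

My entry criteria will therefore be internalization, sound conjugate quality, and specific binding after conjugation, titrated far beyond Kd. The viability curves will serve to describe payload sensitivity and background.

The ranking has to come from xenografts, with an isotype arm and equal molar doses and drug loading. I expect ties at high doses, so I will keep cutting by about threefold. I need six to seven weeks to see rebound and at least three weeks of blood samples to see late clearance. Lasting low-dose control and tolerability will decide.

I will keep tight binders in too. The case for weaker ones is thin and may fail with sparse antigen or without bystander killing.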